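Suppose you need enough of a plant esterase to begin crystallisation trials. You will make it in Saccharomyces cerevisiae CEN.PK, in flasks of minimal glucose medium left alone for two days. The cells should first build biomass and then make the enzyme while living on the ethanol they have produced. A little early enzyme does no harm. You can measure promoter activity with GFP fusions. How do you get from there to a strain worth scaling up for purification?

Most people would grow the fusions in fresh ethanol medium and take the brightest. ADH2 looks splendid in that test. But when CEN.PK exhausts glucose in minimal medium and turns to its own ethanol, the transition we call the diauxic shift, ADH2 stays roughly thirtyfold weaker. You would scale up and have very little to purify. Something about the spent medium may be responsible, though the cultures differ in too many ways for us to say.

So here is the habit I want you to take away: choose the promoter by following the batch you will actually run.

First, put SSA1 and HXT7 at the top of your list. Both rise after the shift without an inducer. Bring ADH2 along for comparison, and include cells without GFP to give you the background.

Second, inoculate them into your production medium, in your production flasks, at the same starting density.

Third, sample during glucose growth and onward through your harvest time, including 24 and 48 hours. Measure fluorescence, cell density, glucose and ethanol. Where glucose is gone and ethanol starts falling, you have located the shift.

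Fourth, subtract the background and compare expression per cell at harvest. In buffered minimal flasks at 30°C, with 20 g/L glucose and a starting OD600 of 0.2, expect SSA1 to peak near 48 hours, with some expression on glucose. HXT7 peaks modestly near 24 hours. If you shorten the run to one day, test both, since peaking sooner need not mean making more.

Finally, swap GFP for the esterase and measure the enzyme itself, because reporter rankings may not carry over.

You would keep ADH2 if it proved strong after the shift in your medium, or if silence on glucose mattered more than yield. Your enzyme is harmless and your run lasts two days, so build the SSA1 strain first.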